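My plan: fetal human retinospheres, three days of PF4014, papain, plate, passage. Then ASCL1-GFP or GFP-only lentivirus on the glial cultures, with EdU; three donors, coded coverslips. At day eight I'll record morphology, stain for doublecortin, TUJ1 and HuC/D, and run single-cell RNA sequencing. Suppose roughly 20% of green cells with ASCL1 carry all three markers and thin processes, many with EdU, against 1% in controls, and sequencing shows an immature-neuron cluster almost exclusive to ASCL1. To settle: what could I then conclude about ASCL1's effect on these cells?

PF4014 inhibits gamma-secretase and so blocks Notch, pushing remaining retinal progenitors to differentiate. Dissociation, plating and passaging then deplete neurons and enrich for Müller glia. EdU marks cells that replicate DNA during labelling, which neurons carried over from the tissue would not do.

Could leftover progenitors explain the result? They would have to persist in large numbers despite the Notch block. Both arms also start from the same cultures, and the controls put spontaneous neurogenesis plus surviving neurons at only about 1%. That leaves a roughly twentyfold increase attributable to ASCL1.

The readouts support one another. Three markers with thin processes indicate more than stray expression of one gene, EdU shows that many of these cells are newly born, and the sequencing cluster shows a broad change in identity.

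Conclusion: if this holds across the three donors, ASCL1 drives neurogenesis in cultured fetal human Müller glia, with about a fifth of transduced cells showing an immature neuronal phenotype by day eight. Functional maturation and the response of adult glia are separate questions.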